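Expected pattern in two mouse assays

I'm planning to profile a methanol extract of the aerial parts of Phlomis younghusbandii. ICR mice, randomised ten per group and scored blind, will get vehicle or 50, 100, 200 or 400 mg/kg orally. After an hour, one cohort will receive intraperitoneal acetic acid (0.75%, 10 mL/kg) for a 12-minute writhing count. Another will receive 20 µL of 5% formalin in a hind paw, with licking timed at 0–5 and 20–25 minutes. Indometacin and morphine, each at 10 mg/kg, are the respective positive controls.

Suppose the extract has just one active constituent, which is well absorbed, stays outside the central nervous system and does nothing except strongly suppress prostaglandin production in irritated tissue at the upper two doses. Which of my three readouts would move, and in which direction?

If I imagine getting a misleading pattern while both positive controls worked, the first place I would look is the late formalin window. Morphine suppresses licking whether or not prostaglandins contribute, so its success cannot show that this readout is sensitive to my constituent. Late licking also depends on continuing direct activation of sensory fibres and on spinal sensitisation, which a peripheral compound cannot directly block. Could those sustain the whole response at 5% formalin?

For that to erase the effect, local prostaglandins would have to contribute almost nothing. Yet this concentration produces substantial tissue injury and inflammation, and 20–25 minutes falls within the usual late phase in mice, when prostaglandins sensitise the nerve endings that keep driving the spinal cord. I would therefore expect the other mechanisms to leave residual licking, with a reduction still visible. Adding indometacin to the formalin cohort would check this directly, although my prediction does not depend on adding it.

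I also wonder whether morphine and indometacin could work while the extract misses its window of exposure. It would have to act very slowly or disappear very quickly. With good absorption and strong suppression in irritated tissue stipulated, testing 60–85 minutes after dosing gives me little reason to suspect either. The writhing count is well placed too, since acetic acid rapidly releases peritoneal prostaglandins that amplify the response.

So I expect two of the three readouts to fall at 200 and 400 mg/kg: the writhing count and licking at 20–25 minutes, with the latter probably reduced only partly. Licking at 0–5 minutes should stay near vehicle levels, because it mainly reflects direct chemical activation of nociceptors. The 50 and 100 mg/kg groups should show little or no change. Indometacin should reduce writhing, and morphine should reduce both formalin phases.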